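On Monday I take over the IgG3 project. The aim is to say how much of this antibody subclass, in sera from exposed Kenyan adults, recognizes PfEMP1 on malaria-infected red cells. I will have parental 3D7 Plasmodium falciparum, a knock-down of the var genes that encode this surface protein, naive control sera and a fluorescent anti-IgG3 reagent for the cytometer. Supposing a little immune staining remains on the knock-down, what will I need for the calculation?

First I need to compare the knock-down against another baseline. For total IgG in Kenyan sera, the 3D7 knock-down binds around twice as much as a line missing SBP1, which carries PfEMP1 toward the surface. Whether IgG3 follows suit is an open question, but if it does, simple subtraction would hand me only the low estimate.

I'll ask around for a matched SBP1 knockout and pilot a few reactive sera. Failing that, I'll try gentle trypsin, which brings total IgG to about the knockout level with this strain and donor population. Both lines, as pigmented trophozoites, get 15 minutes at 37 °C in PBS with or without 10 µg/mL TPCK-treated trypsin, followed by inhibitor, washing and serum at 1:10.

After subtracting uninfected-cell fluorescence and each preparation's naive mean, I'll calculate (parent − baseline)/parent with each baseline, using the untreated parent throughout. If digestion leaves the parent unchanged, I'll check the enzyme. If only the parent drops, I'll keep the untreated knock-down. If the second baseline is lower, both estimates go in my report.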